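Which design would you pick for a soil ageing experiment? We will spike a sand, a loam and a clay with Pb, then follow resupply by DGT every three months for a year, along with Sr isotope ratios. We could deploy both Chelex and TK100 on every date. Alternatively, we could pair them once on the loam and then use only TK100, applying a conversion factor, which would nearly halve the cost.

Best answer: A conversion factor assumes that two methods differ by something belonging to the methods. If one of them provokes a reaction in the sample, the difference belongs to the sample too, and won't carry over reliably to another.

TK100 is such a method. It swaps protons for cations, and the acid probably brings sorbed Pb into solution. A factor from the loam would likely undercorrect a less buffered sand, leaving its resupply overstated. The acid might also reach Pb that ageing has made less available, hiding the decline you hope to follow, although that is only a suspicion.

Take your first design. TK100 overshoots Chelex for soil Pb by anything from about threefold to tenfold, the most being seen where buffering is weak, so no fixed divisor works. On each date, expose both resins to each soil for 24 hours under identical conditions, and measure Pb in the soil solution afresh. Build the ageing curves from the Chelex concentration divided by the solution concentration, and reserve TK100 for the Sr isotope ratios.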